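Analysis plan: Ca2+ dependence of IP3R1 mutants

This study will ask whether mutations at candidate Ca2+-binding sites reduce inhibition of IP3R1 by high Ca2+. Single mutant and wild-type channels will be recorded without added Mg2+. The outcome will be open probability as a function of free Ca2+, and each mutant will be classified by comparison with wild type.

The natural first choice is 5 mM Na-ATP for maximal activity. However, this can obscure CD-site defects in human IP3R1 in DT40 nuclei, even at 10 µM IP3 for the double mutant. Other sites may share the problem.

Our primary comparison will therefore use 100 µM Na-ATP and 1 µM IP3, with 5 mM ATP secondary. Measured free Ca2+ will span activation through concentrations well above 10 µM. Within each ATP level, we will classify inhibition as weakened when activation and peak are similar but mutant open probability exceeds wild type's during the decline.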